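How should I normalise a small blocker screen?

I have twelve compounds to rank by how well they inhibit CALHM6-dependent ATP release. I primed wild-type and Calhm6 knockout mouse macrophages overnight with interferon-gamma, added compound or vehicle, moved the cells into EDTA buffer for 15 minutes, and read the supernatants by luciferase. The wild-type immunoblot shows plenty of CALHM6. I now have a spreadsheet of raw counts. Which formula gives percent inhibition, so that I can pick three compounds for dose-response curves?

**Best answer:** Compare your two vehicle controls first, because you probably have no CALHM6 signal to inhibit. Brief chelation releases ATP through CALHM1, but gives no detectable release through CALHM6. Even abundant CALHM6 seems to stay inside the cell until recruited to the surface, so your ranking would reflect noise or unrelated effects.

Repeat the screen with equal numbers of resting cells in ordinary calcium-containing medium. Alongside each compound or vehicle, add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which slows ATP breakdown. Prepare matching wells lacking only the two stimuli. Leave everything for three hours at 37°C without changing the medium, then assay the supernatants.

For each treatment, calculate D = (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout). Percent inhibition is 100 × (1 − D with compound / D with vehicle).

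These conditions rest on limited evidence, so confirm that vehicle D clearly exceeds your scatter before ranking. Check hits for lysis by LDH release and for luciferase interference with ATP standards. A hit could affect induction or trafficking without blocking the pore.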